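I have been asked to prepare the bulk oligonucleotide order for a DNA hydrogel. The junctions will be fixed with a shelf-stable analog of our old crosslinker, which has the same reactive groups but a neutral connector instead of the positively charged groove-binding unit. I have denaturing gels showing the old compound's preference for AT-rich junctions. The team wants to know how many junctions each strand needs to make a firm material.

Before counting junctions, I need to know which ones this analog joins. The deleted unit plausibly both favored AT sites and kept the compound off GC sites. Without it, the preference could flip, leaving our junctions almost unlinked despite intact reactive groups. Precedent is slim, so I will test both compounds on matched AT-rich and singly and doubly GC-substituted duplexes, in one buffer and below saturation. I will rank crosslinked signal over total lane signal within each compound, then base the order on a site the analog demonstrably links.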